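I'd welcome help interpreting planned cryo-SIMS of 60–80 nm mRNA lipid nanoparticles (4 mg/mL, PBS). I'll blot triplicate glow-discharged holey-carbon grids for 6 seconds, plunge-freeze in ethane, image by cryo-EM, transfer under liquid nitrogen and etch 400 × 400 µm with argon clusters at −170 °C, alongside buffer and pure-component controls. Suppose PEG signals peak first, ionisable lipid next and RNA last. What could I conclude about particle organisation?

The order reflects structure only if the beam meets the particles at roughly the same stage of etching, so I would first consider whether they lie buried in ice. A six-second blot typically leaves a film of very roughly 100 nm, comparable to the particle diameter, which confines them to about one layer with little ice above. Your cryo-EM will show this, and the buffer control identifies signals from ice and salt. Any overlying ice would delay all three components together, while uneven burial would broaden their peaks. Neither would produce a PEG, lipid, RNA sequence from uniformly mixed particles, so ice doesn't change the reading.

The etched area averages over a great many curved particles, so the peaks will overlap and describe relative enrichment with depth, without giving sharp shell thicknesses. With the ions assigned from your pure components and the order repeated across grids, you can conclude that the particles are stratified on average, with PEG enriched at the surface, ionisable lipid beneath it and RNA concentrated in the interior.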